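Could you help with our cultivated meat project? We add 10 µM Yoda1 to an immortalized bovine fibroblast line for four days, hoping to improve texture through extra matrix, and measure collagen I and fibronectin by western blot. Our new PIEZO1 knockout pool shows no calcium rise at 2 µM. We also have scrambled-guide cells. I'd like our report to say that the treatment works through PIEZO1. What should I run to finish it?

The essential experiment is the full four-day treatment in the knockout. Removing PIEZO1 often abolishes Yoda1 effects even that late. However, days of exposure may open routes that a brief calcium recording misses, and protein changes can partly persist despite weakened early transcription. Different labs get different answers, so find out which applies to your line.

1. Plate both lines side by side for at least three independent experiments. Give each its own vehicle at every harvest, and compare their resting matrix levels.
2. Extend the calcium test to 10 µM, or your highest dose, and repeat it at each passage used. Genotype the pool and use early passages.
3. Make sure the knockout still responds to ATP with calcium and to TGF-β with matrix. Otherwise, generally unresponsive cells could mimic dependence.
4. Use several doses, collecting transcripts at about 3 hours and proteins through day four. A tidy dose curve does not itself identify the target.
5. For every readout, work out the fraction retained: R = log(Yoda1/vehicle in knockout) / log(Yoda1/vehicle in scrambled cells). Near zero, the response needs PIEZO1, and near one, it does not. Collagen and fibronectin may differ. Give confidence intervals, because R swings widely when controls barely respond, and test the genotype-by-treatment interaction with experiments matched.
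6. Repeat the main conditions with siRNA, and use BAPTA-AM to ask whether the early responses require calcium.

Build the report around conditions where controls respond strongly and R is low, crediting the channel with only what the knockout removes. If some matrix induction survives, the editing has not necessarily failed. Either Yoda1 has another action or some cells still carry functional PIEZO1, and you need validated null clones to tell which. Whatever you find, test stretch or other agonists separately before assuming they behave alike.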